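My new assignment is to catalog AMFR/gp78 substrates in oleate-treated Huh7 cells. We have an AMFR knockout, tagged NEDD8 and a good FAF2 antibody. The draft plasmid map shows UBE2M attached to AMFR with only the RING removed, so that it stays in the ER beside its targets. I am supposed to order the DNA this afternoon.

A rushed screen could suggest that AMFR has few substrates here, when my fusion simply barely works. RING-deleted AMFR can be expressed without appreciably transferring NEDD8. The fragments I am tempted to skip, CUE alone and CUE through G2BR, can label even membrane-anchored FAF2. I will therefore order all three fusions, or CUE through G2BR if we can afford only one. Because that ranking is only qualitative, I will compare them against unfused AMFR in our knockout, and screen only those that boost total NEDD8 conjugates and modify FAF2.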